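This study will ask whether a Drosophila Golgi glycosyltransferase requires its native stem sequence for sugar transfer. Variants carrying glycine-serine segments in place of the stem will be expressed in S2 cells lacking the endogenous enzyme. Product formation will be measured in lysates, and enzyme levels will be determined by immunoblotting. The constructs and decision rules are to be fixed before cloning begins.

The primary comparison will be between wild type and the most active member of a linker length series. The series will include the native residue count and approximately half that count. A single matched construct is insufficient if it underperforms, because in overexpressed human FUT8 that design forfeits about half the activity that a roughly half-length linker fully maintains. A minimal linker leaves FUT8 nearly inactive. The benefit of halving has not been established for this fly enzyme, so that length serves as an initial candidate.

Each variant, wild type and empty vector will undergo three independent transfections. The outcome will be background-corrected lysate activity divided by enzyme amount, summing intact and clipped forms.

The matched variant will be retained if it approaches wild type. Otherwise, a clearly superior shorter variant will be preferred and taken as evidence that linker selection contributes to the loss. If neither approaches wild type, we will extend testing to other lengths, another spacer or partial deletions. Reproducible wild-type activity from any replacement will be reported as showing that the native sequence is dispensable for activity under the study conditions.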